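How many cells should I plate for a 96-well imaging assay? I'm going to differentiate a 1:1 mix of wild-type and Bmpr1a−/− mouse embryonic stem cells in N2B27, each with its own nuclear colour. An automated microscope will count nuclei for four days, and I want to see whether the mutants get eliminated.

Your counts will reflect both mutant growth and elimination by wild-type neighbours. Crowding weakens that elimination, so filling the field with cells can hide it. Scale down from 40,000 per genotype in a 12-well plate, which gives roughly 3,400 of each per well. Findings vary between labs, so also plate half, double and quadruple that, each with monocultures at the same total. Divide mutant fold expansion in coculture by that in monoculture. If this ratio increases with density, use a sparse setting with healthy monocultures. Otherwise, keep a density that shows elimination.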